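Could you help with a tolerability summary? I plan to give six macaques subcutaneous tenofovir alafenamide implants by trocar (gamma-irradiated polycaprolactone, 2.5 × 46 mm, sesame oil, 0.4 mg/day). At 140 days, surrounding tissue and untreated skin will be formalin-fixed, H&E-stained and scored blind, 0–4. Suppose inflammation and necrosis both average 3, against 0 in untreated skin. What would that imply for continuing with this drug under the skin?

Your comparator is untreated skin, so the scores capture everything you did at that site: the trocar wound, the tube, the oil and the drug. What matters is whether the first three could plausibly produce grade 3 inflammation and necrosis at 140 days.

That is very unlikely. A trocar track heals within a few weeks, leaving a small scar. Polycaprolactone degrades over years, and a smooth, sterile tube of this size normally sits in a thin fibrous capsule with some macrophages and giant cells. Sesame oil is a long-established depot vehicle, and the tube can hold only about 0.2 mL at most. Any that escaped might cause a small lipogranuloma. Together, these could account for perhaps a point of the inflammation score, but little or no necrosis.

Marked necrosis at twenty weeks, in contrast, suggests continuing injury, and the drug provides a ready source. Although 0.4 mg/day is a small systemic dose, all of it passes through the same thin sleeve of tissue. Tenofovir alafenamide enters cells readily and is converted to charged metabolites that are retained there, so neighbouring cells receive high, uninterrupted exposure. A placebo implant would tell you more exactly how much of the inflammation is background, but is unlikely to alter the decision.

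For the summary, I would write: "At 140 days, implants releasing 0.4 mg/day were associated with marked local inflammation and necrosis (mean scores 3 of 4, versus 0 in untreated skin). The severity and late presence of necrosis exceed the expected response to the device and most likely reflect local drug toxicity."

That result would be a reason to stop advancing this implant. Any further work on continuous subcutaneous delivery of the drug should first establish that a lower local exposure avoids necrosis while still giving protective drug levels.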